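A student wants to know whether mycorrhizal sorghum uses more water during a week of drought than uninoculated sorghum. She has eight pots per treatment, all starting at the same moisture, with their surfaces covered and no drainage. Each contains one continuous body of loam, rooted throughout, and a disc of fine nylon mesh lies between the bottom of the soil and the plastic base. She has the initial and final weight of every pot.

Subtract the mean weight loss of the controls from that of the inoculated pots, and report the difference with a confidence interval.

This follows from the water balance. A pot's weight changes through watering, drainage, evaporation, transpiration and dry matter gain. The first two are zero here, the cover suppresses the third, and the last is tiny beside transpiration. Water use is therefore W = (initial mass − final mass)/ρ, where ρ is 1 g/mL. The treatment effect is D = mean W(inoculated) − mean W(control). For independent pots, its standard error is √(s₁²/8 + s₂²/8), where s₁ and s₂ are the group standard deviations.

Another term would enter if water had to cross mesh to reach the roots. Drying loam can lose contact with such a partition, trapping water in controls while hyphae apparently bridge it. D would then partly reflect the apparatus, and she would need fungus-free baselines with and without mesh.

Her disc, however, lies beneath all the soil, so no soil water sits behind it. D answers her question as it stands, including any effect that comes through plant size.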